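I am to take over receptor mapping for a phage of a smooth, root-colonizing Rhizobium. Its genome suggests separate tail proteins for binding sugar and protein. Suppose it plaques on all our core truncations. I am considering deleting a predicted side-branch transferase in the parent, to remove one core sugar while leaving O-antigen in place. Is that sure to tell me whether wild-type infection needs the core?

I should make the deletion and check it on a silver-stained gel, but no, it is not sure to settle the question. It works with waaB for Gifsy-1 on Salmonella Typhimurium. My core is different, so losing the branch might cost me O-antigen too, and my phage might bind a main-chain sugar that this deletion cannot test.

Without it, though, I risk the error known from Salmonella. Truncations there lose O-antigen and expose a protein route, so they plaque despite lacking a sugar that smooth cells must have to be infected.

I will also build a complete-core strain without O-antigen, measure adsorption across the whole set, and knock out candidate proteins in both smooth and rough cells.

If the branch mutant keeps its ladder and resists until complemented, I will call that sugar required. If everything plaques but truncations adsorb poorly, I will try lipopolysaccharide competition on smooth cells. If adsorption is normal too, I will pursue proteins in the parent and leave main-chain dependence open.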